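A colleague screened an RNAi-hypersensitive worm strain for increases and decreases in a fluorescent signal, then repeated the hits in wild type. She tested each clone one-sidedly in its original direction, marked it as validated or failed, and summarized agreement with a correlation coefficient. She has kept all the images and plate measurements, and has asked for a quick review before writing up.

The main weakness is the "failed" column, which treats a strong opposite response as though nothing happened. Although weakening is common in wild type, a few hits can change direction, and her test cannot detect them.

She should reanalyze every clone two-sidedly, using log2(knockdown / the same strain's empty vector). A scatterplot of the strains with identity and zero lines will expose disagreements that a correlation hides. Her two labels should become retained, weakened, unresolved and reversed, with reversal reserved for confidence intervals on opposite sides of zero.

Any such clone deserves a fresh, stage-matched comparison of both strains with known controls, and an inspection for sick or arrested animals. She should then dilute its bacteria with empty-vector culture in the hypersensitive strain. Obtaining the wild-type direction would suggest knockdown depth. Otherwise, she should compare knockdown in the measured tissue with knockdown in neurons. These causes are plausible but unestablished, so the manuscript should assign a reversed gene no regulatory direction without a mutant or tissue-specific rescue.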